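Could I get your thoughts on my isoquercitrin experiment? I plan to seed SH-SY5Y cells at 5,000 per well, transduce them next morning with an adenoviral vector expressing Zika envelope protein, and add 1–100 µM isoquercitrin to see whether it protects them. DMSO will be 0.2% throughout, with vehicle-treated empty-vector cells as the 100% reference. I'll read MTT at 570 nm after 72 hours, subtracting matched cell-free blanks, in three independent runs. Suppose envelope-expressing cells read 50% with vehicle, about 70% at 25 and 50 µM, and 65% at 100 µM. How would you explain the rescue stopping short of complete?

Envelope expression costs 50 percentage points of MTT signal, and isoquercitrin restores about 20, or 40% of the loss. Doubling the dose from 25 to 50 µM adds nothing, so the question is what sets that ceiling.

One candidate is toxicity from isoquercitrin offsetting its benefit. To conceal a complete rescue, it would have to remove about 30% of the signal at 25 µM, the same at 50 µM and only 35% at 100 µM. Toxicity already that substantial should steepen noticeably over a fourfold dose range. Rising protection could balance rising toxicity, but that requires a close coincidence, and this glucoside enters cells less readily and is generally better tolerated than quercetin. Mild toxicity could explain the five-point dip at 100 µM, although that is also within ordinary MTT scatter.

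A second candidate is a ceiling in the assay. With a doubling time of roughly two days, 5,000 cells become roughly 20,000 by the reading, normally a workable number in a 96-well plate. More directly, the reference wells read well above the plateau, so the assay has room to show further rescue. Direct MTT reduction by the flavonoid is largely covered by the matched blanks.

The compound could also decay during the 72 hours while envelope expression continues. However, if supply were limiting, starting with two or four times as much should prolong protection and raise the reading, which it does not.

The likeliest explanation is therefore real but partial protection, levelling off by about 25 µM: isoquercitrin relieves part of the injury while the rest persists. The remaining gap need not all be cell death, since it equals only about half a doubling, or roughly a day of lost growth. Report about 40% recovery of the lost MTT signal. The same dose series on empty-vector cells would show whether the small dip reflects toxicity and confirm that the gain is specific to envelope-induced injury.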